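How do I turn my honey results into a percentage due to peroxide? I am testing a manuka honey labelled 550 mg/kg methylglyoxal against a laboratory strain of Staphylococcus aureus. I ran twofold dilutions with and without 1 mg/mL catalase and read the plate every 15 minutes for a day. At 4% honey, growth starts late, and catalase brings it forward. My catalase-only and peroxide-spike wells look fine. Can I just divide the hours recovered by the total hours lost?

That ratio may overstate peroxide, because catalase can also shorten the delay caused by methylglyoxal (MGO) alone. Neither of your controls can reveal this.

Make artificial honey containing 550 mg/kg MGO and run it beside your sample at identical dilutions, with and without catalase. Include sugar-only wells, and use the least catalase that clears a peroxide spike in honey.

Keep recording for 24 hours, since sub-inhibitory manuka mainly lengthens lag and final density misses that. Find when each well reaches 10% of the untreated maximum blank-corrected OD. Subtract the time for broth with the same catalase treatment to get the delay, D, excluding wells that never cross. Then calculate at each concentration:

P = D(honey) − D(honey + catalase)

R = D(MGO) − D(MGO + catalase)

Report a share roughly between (P − R)/D(honey) and P/D(honey). If P does not exceed R beyond replicate error, you have not shown a peroxide contribution. If R is negligible, your ratio stands. The adjustment is unvalidated and assumes that delays add, so also measure peroxide directly in diluted honey.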